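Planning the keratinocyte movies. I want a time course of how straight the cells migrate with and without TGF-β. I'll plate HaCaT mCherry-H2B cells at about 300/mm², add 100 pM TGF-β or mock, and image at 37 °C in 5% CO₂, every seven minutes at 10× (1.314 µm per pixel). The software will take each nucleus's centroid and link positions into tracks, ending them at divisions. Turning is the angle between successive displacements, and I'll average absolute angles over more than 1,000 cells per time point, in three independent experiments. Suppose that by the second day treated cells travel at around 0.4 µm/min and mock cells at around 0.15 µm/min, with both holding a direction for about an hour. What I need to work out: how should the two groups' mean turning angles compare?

Start with how far a nucleus moves between frames. In seven minutes, treated cells cover 2.8 µm, or about 2.1 pixels, while mock cells cover 1.05 µm, or 0.8 pixels. If both hold direction for about an hour, their true mean turn per frame should be similar, roughly 20°. Your frame rate is easily fast enough to capture that persistence.

The concern is how those steps compare with positional jitter. A centroid averaged over a bright nucleus can be located to well under a pixel, so subpixel movement is measurable. However, segmentation changes, nuclear deformation and movement of the nucleus within the cell all add scatter. I'd roughly estimate 0.2 to 0.5 µm per axis altogether. Each turn uses three positions, giving an angular error in radians of about 2.4 times the jitter divided by the step length, so mock cells suffer nearly three times the error.

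With 0.2 µm jitter, I'd expect measured means of roughly 30° for mock and 22° for treated cells. With 0.5 µm, they become roughly 60° and 30°. Jitter would need to be around 0.1 µm or less for the gap to shrink to a few degrees, which is optimistic for live nuclei at this sampling. Averaging 1,000 cells won't help, because absolute angles turn the noise into an upward bias that repeats in every experiment.

So expect mock cells to show the larger mean turning angle, making TGF-β appear to straighten migration even though persistence is equal. The time course will largely mirror the change in speed. Keep the imaging, but estimate persistence from the decay of displacement autocorrelation at lags of two frames or more, or fit mean squared displacement with a positional error term. Fixed cells will give you a lower bound on jitter, and adding the estimated error to simulated tracks at both speeds will show how much of the angle difference speed alone produces.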